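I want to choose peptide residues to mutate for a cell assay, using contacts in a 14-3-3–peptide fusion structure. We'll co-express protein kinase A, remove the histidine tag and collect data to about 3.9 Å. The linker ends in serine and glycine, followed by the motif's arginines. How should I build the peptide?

Your modifying step has several possible targets, and such steps can create convincing extra species. In mass spectrometry, one-sugar surfactants can appear to have two, probably by acquiring sugar inside the instrument. Your kinase could likewise manufacture a second ligand from the linker, and you would choose mutations from contacts that don't exist.

The evidence is slight, but a linker serine ahead of arginines can apparently be phosphorylated and bound backwards, about five residues before the intended site. Calculate maps without peptide, trace from the conserved C-terminal tryptophan, and count residues to the phosphate. Refine each feasible serine in both directions. If the models tie, choose no mutations until you have a structure whose linker lacks serine and threonine.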